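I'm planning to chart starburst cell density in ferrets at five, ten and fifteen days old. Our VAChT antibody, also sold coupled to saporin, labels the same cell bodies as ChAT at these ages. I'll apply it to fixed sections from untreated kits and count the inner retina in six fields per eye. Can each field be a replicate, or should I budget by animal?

Your design relies on an antibody's selectivity while examining only the target's layers. That becomes risky when the antibody delivers a toxin, because staining cannot tell you which living cells will take it up or die. In young ferrets, VAChT-saporin can deplete horizontal cells as badly as starburst cells, so ablation work needs a calretinin or calbindin survey of every layer.

Your cells, however, are fixed before they meet the antibody. Binding is all you ask of it, and agreement with ChAT is the appropriate evidence. You needn't budget tissue for a damage survey.

Budget by animal, since fields from one kit aren't independent. Match eccentricity across ages, express counts as cells per millimeter, and average them to one value per kit. Then go ahead with the inner retinal counts as planned.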